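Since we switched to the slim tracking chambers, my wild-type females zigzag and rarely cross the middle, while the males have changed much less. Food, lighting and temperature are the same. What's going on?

My best bet is that the ceiling is too low for the females. Even a lid that lets flies walk can make their paths less straight, and females tend to suffer more, probably because they are bigger. I'd check these in order:

1. The whole chamber may be too shallow. Measure the internal height, since 2 mm is low enough to alter walking, and film from the side with a phone to look for wings or backs brushing the lid. Adding a spacer to give 3 mm for both sexes should straighten the tracks.
2. The lid may sag, which would explain why they avoid the middle better than low height alone. Check it with a straightedge while assembled, then loosen the clamps or substitute glass.
3. The tracker may be adding the zigzag by jumping between a fly and its reflection. Watch the overlay, and adjust the threshold if the point wobbles while the fly walks straight. This wouldn't by itself explain the empty centre.

The quickest test is to aspirate females from one vial into slim, raised and old chambers, and record for ten minutes, then do the same with males. Score the edge and centre separately, because whole-arena averages can hide changes in the males too. Some wall following is normal, so use the old chambers as your benchmark.

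If extra height doesn't help, wash the chambers with mild detergent, rinse and air them overnight to remove residues and reduce static. Use the old ones meanwhile, and don't pool data across designs, because the change affects the sexes unequally.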